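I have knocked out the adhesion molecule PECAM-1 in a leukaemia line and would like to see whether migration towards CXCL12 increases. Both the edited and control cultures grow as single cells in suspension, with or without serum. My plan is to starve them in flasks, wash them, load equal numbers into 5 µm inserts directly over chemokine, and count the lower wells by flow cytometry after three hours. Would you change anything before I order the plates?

Your schedule is suitable, so load the cells and start the gradient straight away.

Immediate loading causes trouble when a protein restrains movement by holding neighbours together in a layer. Harvesting pulls those junctions apart, and the controls can then migrate as readily as the knockouts. Such cells need dense seeding and a starvation period on the membrane to reconnect. Yours live singly in suspension even without serum, so they have no junctions to lose or rebuild. An overnight wait on the filter would only give them time to pass through before the assay began.

Check that viability is similar in both cultures, then load equal numbers of live cells. For each genotype, include wells without CXCL12 to measure background crossing, and keep an input sample. At three hours, collect the lower medium and count it with counting beads. Express migration as a fraction of input, and divide the knockout value by its matched control. Repeat on separate days, and interpret the ratio as an effect on single-cell chemotaxis.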